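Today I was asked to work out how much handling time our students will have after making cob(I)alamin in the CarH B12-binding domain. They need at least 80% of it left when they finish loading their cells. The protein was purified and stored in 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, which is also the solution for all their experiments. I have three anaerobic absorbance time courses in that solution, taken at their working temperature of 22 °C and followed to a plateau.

The usual approach is to fit the decay in one buffer and use that rate, and its flaw is that the buffer's contribution stays hidden. This matters when CarH is kept in Tris, where Co(I) turns into Co(II) faster than in phosphate, or when someone presents the number as a property of the protein alone.

Neither applies to my job. This preparation has been in phosphate since purification, so there is no Tris to remove. The students will also work in exactly the solution I measured, which makes its decay rate the one they need. A second buffer would not change their timetable.

I will go ahead with the ordinary fit. After checking that the 388 nm loss is exponential and accompanied by growth at 475 nm, I will fit each trace to A(t) = A∞ + ΔA·exp(−kt). The time at which 80% remains is −ln(0.8)/k, about a third of the half-life. I will use the fastest of the three rates and write the buffer composition, pH and temperature beside the time limit.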